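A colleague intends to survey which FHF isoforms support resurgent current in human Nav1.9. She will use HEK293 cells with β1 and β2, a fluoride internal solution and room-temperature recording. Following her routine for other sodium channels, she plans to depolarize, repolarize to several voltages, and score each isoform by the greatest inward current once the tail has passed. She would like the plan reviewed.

These traces are built from a tail and up to two delayed currents. One appears with A-type FHFs and rises and fades quickly, and this is the resurgent current. The other grows slowly, persists for a second or more, and needs no FHF. Her score takes whichever is bigger, so an inactive isoform could look positive.

She should follow a 20 ms pulse from −120 to +30 mV with 1 s repolarizations, and include cells with FHF2B or no FHF. Superimposing normalized records will reveal the early hump missing from those controls. Her score should be the largest inward current between 4 ms and the onset of the slow component, relative to the peak transient at −30 mV. The 4 ms boundary is a usable convention with no demonstrated advantage over others, and the real peak may precede it.

Ordinary leak correction, estimated with channels closed, can stay. Subtracting the late current would remove something that had yet to develop during the hump. I recommend proceeding with the early score and tabulating the current after 990 ms beside it.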